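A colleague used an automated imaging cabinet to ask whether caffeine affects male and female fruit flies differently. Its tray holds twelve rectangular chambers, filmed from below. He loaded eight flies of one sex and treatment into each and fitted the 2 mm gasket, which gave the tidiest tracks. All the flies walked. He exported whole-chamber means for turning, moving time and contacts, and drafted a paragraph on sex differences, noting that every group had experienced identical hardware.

The gasket needs changing before that paragraph can stand. A low roof can make paths less straight and reduce social contact while still allowing walking. Expect female locomotion to shift roughly half again as much as male locomotion, probably because females are bigger. Filming from below gives them no more room, so the sexes may have received caffeine under unequal confinement.

1. Repeat the recordings with 3 mm of internal clearance for everyone. This is the most important change. A compromise of 2.5 mm cannot be assumed safe.

2. Deal with untidy identities afterwards. Keep one sex, genotype and treatment per chamber, and use each chamber recording's average as one observation. Swaps scarcely alter most such averages, but confirm this on a few corrected recordings. Mixed groups and questions about individuals still need correction.

3. Plot occupancy against distance from the wall, and draw a boundary where the peak beside the wall ends. Report both zones, because central changes can disappear in whole-chamber means.

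4. Hold the number at eight, since extra encounters increase turning. Use even visible light, as dim red light fragments walking and reduces interactions.

5. If the cabinet requires another clearance, or the flies are unusually large, pilot each group at two heights with independent replicates. For every metric, compute d = (lower-height mean − greater-height mean) / the larger standard deviation. Regress female d on male d, separately for locomotor and social metrics. A slope far from one suggests unequal sensitivity. Look at d itself as well, especially for straightness and central movement, treating 0.2 as small and 0.8 as large.

The support for 3 mm is limited to one strain and a contrast with 2 mm. It may not remove all confinement, and taller chambers may add parallax. The same pilot would let him check his own tray.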